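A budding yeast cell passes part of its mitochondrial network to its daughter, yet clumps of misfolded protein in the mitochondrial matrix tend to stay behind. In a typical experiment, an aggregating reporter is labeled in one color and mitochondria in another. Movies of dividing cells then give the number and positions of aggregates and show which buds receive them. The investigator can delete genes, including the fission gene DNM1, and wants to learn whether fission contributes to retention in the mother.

Inheritance depends on how many separate aggregates exist and where they sit. If each of n aggregates independently enters the bud with probability p, the chance of inheriting any is 1 − (1 − p)ⁿ. This simplification shows why clustering, which lowers n, improves retention.

Fission followed by fusion appears to promote clustering, so losing fission should increase inheritance. However, deleting DNM1 leaves fusion unopposed, creating nets that themselves concentrate aggregates. This second effect can cancel or reverse the first. Dividing by inherited mitochondrial volume assumes evenly spread cargo and therefore cannot repair the comparison. The design follows from this.

1. Because shape must be controlled, compare wild type with dnm1Δ fzo1Δ, which lacks fission but stays tubular. Keep dnm1Δ as a morphology control.
2. Because aggregates might still meet through the matrix, add tubular dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous. It should cluster least and transmit most.
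3. Because losing fusion first causes fragmentation and mitochondrial DNA loss, delete DNM1 first. Preferably add the reporter last. Verify tubules and absent fission with frames about ten seconds apart.
4. Because clustering is visible only with several aggregates, induce for about 90 minutes. Track number, mean distance from the centroid, and net or tubule location for at least 90 more.
5. Because n affects inheritance, score buds in roughly 150–300 cells per strain, both overall and at matched starting counts.
6. Because diffusion also causes encounters, compare t = x²/(2D) with the cell cycle, where x is spacing and D is the aggregate diffusion coefficient relative to the mitochondrion. A much longer time argues against diffusion alone.

Slower clustering with greater inheritance in the tubular mutants supports remodeling, though both also lack fusion and Mgm1 shapes cristae. To examine placement, scale wild-type fission sites from aggregate edge (0) to nearest tip or branch (1) and test for uniformity. The evidence covers one model protein in one background, so check your own.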